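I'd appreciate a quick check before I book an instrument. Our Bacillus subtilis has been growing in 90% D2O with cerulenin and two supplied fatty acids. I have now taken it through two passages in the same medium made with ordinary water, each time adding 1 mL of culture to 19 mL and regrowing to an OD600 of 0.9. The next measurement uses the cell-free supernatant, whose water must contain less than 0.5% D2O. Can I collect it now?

Yes, you can collect it now. Serial dilution gives the right answer for this sample.

Cultures like yours need extra care when the goal is to clear native membrane fatty acids. Cells may keep making those despite cerulenin, so the endpoint then has to come from GC/MS at each passage. Your requirement concerns the water in the supernatant. It mixes freely at each transfer, and the cells cannot create deuterium to replace what you have diluted away.

1. Calculate the carryover as the starting percentage multiplied by the transferred fraction at each passage. Here, 90% × (1/20) × (1/20) gives 0.225%.

2. Compare that with your limit. Natural deuterium adds about 0.015%, and the amount in the transferred biomass is negligible, so you are at roughly half the allowed level.

3. Pellet the cells, filter the supernatant and cap it in a clean tube.

4. Record the transfer volumes and label the sample with its calculated carryover.

You do not need further passages or a fatty acid analysis before booking the instrument.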